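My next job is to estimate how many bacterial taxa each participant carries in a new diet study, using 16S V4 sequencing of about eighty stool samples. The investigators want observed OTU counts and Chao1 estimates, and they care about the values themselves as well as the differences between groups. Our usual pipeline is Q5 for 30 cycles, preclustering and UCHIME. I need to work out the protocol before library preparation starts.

Richness estimates lean on rare sequences, and a chimera that survives filtering looks like a rare taxon. So I have to start with the PCR.

My instinct is to trust Q5 for its fidelity. Yet on a simple V4 mock at 30 cycles, it can make half the base errors of AccuPrime and still give about 8% chimeras against 1%. In such a community, preclustering at 2 nt can reduce base errors about tenfold, while UCHIME can miss up to half the chimeras. I can't count on software to close the gap.

First, I'll shortlist AccuPrime and KAPA HiFi. KAPA has about half AccuPrime's base error rate and gives fewer detected chimeras in stool than either of the other two. Its reputation for low yields and primer dimers is only anecdotal, but I'll look at a gel.

Second, I'll amplify a mock of known sequences with all three enzymes at 30 and 25 cycles and add the products to a routine run. I'll include a few stool extracts, because I can't assume a mock's ranking holds in diverse samples, although in stool I will only see the chimeras my caller detects.

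Third, I'll score the mock with mothur's seq.error against all possible chimeras of the references and count how many UCHIME misses. I'll also record yield and denoised error rate, since higher fidelity can retain a two- to threefold advantage after denoising.

Fourth, I'll settle the cycle number. Chimeras rise with cycles in stool too, but I should expect too little product at 15 and too few reads from some samples at 20.

If a candidate gives clearly fewer chimeras at similar yield with acceptable errors, I'll adopt it. Otherwise I'll stay with Q5. Either way, all eighty samples get one protocol with the fewest cycles that give enough product.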